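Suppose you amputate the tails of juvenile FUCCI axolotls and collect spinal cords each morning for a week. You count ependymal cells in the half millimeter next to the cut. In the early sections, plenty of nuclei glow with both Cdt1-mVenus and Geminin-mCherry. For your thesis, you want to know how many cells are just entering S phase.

You cannot tell from color, because this reporter overlaps twice, at G1/S and again at G2/M through mitosis. So ask which cells have already replicated. Give your next animals EdU until fixation, covering the roughly nine hours of G2 plus M, but stopping before labeled daughters reach G1/S. A quick pulse would miss both groups. Double-positives without EdU are your G1/S cells, and those with it are G2/M. Other labs report mixed results, so watch a full cycle in live cells before relying on this.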